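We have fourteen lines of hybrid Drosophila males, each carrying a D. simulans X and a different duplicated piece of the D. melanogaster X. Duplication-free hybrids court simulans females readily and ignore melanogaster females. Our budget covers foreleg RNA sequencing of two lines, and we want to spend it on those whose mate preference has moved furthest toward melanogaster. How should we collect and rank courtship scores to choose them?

A male courts only when his eagerness outweighs everything that deters him, and a melanogaster female probably presents several deterrents, each sufficient alone.

As a sketch, write his probability of courting as p = v × a₁ × a₂ × a₃, where v is vigor and each a is his tolerance of one cue. If a duplication raises a₁ while a₂ remains near zero, p stays near zero. A line worth sequencing then scores like all the others.

The target must therefore keep the donor cue while lifting the product above zero. F1 hybrid females do this: they carry 7,11-heptacosadiene but are rejected less firmly. Breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males. Pilot all three female types with duplication-free hybrids and a few lines, checking that F1 females are disfavored but sometimes courted. Confirm that hybrids with the whole melanogaster X reverse the ranking.

Next consider v. Carrying a duplication can cut courtship by half or more, so a comparison with duplication-free males mixes vigor with preference. Within a line, however, v multiplies the response to both targets and cannot change the sign of

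D = fraction courting F1 females − fraction courting simulans females.

So divide each line's males equally between these targets, counting those that court in at least three of 30 minutes. Allow about 80 males per target per line to detect a gap of 25 to 30 percentage points. Apply Fisher's exact test within each line and Holm correction across lines, and look for positive D against the background of the other lines.

Sequence a candidate only once it also favors pheromone-perfumed simulans females over solvent-treated ones, since experience with this design is limited. Regions you pass over remain possible contributors, because duplications miss recessive donor alleles.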